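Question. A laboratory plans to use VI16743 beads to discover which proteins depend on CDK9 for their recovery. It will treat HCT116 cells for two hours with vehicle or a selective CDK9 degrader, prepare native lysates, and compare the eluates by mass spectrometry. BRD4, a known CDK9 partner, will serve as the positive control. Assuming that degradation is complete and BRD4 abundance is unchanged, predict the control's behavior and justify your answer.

Model answer. The control presumes that a documented interaction is the protein's only way onto the resin. Removing a carrier eliminates only what it carried, however. If the bait also fits a site on the cargo, the cargo keeps arriving, however real the interaction is inside cells.

CDK9 is the carrier here, and the probable second sites are BRD4's two acetyl-lysine pockets. Much of the BRD4 is therefore likely to persist, though the fraction cannot be predicted. The laboratory might wrongly decide that its method had failed, or that the two proteins do not associate in these cells.

This prediction rests on an observed pattern. Kinase inhibitors of widely differing chemistry, VI16743 included, enrich BRD2, BRD3 and BRD4 together, and only BRD4 has the C-terminal motif that recruits CDK9. All three should be regarded as putative direct binders, even when CDK9 is recovered and the ligand shows no evident acetyl-lysine mimic. For VI16743 the evidence is enrichment alone, so competition is still needed.

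The laboratory should use cyclin T as its positive control and monitor all three bromodomain proteins. It should also titrate a BET inhibitor and, separately, a selective CDK9 inhibitor into vehicle lysate. Displacement by the former, with retention as the latter removes CDK9, would support direct binding.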